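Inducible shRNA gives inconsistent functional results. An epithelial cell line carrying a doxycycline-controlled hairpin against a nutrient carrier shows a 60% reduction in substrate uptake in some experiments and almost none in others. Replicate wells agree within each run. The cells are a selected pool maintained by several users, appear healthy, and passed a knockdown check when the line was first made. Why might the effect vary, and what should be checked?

My best bet is that the pool has drifted, so different users' flasks contain different proportions of cells that still induce the hairpin. Agreement between wells points to something shared by each run, and the original knockdown check says little about today's cultures.

1. Silencing or overgrowth by poor expressers erodes knockdown with passage. Compare past results by user and passage number, then thaw an early vial, maintain selection and make a common bank. Limit use to about ten passages, in tetracycline-free serum so that leaky knockdown does not select against responsive cells.
2. Induction may differ between runs. Use frozen, light-protected, single-use doxycycline aliquots and replenish every 48 hours. Titrate from about 0.1 to 1 µg/mL and compare three, five and seven days, since transport proteins can outlast their mRNA considerably.
3. Culture state may change the carrier's share of uptake. Confluence, polarization and nutrient depletion all alter transporter expression, so fix the seeding density, days after confluence, serum lot and time since feeding.
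4. The assay may sometimes run beyond its linear range, hiding a difference in rate. Do a short time course, keep the substrate below its Km, and standardize temperature and washing. Use a selective inhibitor, if available, to define the carrier's contribution.

The quickest test is to run an early vial beside the current cultures, with and without fresh doxycycline, measuring mRNA, protein and uptake in parallel wells. Include a nontargeting hairpin to control for doxycycline itself. If the construct has a fluorescent reporter, flow cytometry will reveal a nonresponding population directly.

If only the early cells show knockdown, the pool has drifted. If all cultures now work, suspect the previous induction or handling. Low mRNA with persistent protein calls for longer induction, while low protein with normal uptake implicates the assay or another transporter.

Should drift recur, sort the inducible cells or validate two or three clones. From now on, save a lysate from every uptake run.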